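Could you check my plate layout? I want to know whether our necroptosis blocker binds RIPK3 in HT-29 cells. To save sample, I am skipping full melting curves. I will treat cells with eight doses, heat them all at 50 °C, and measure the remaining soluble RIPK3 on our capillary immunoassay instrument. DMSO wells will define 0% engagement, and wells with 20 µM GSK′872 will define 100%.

Expect those two sets of wells to read alike. GSK′872 binds purified RIPK3 but does not detectably shift the endogenous protein's melting curve, so heating at one temperature gives you no scale to normalize against.

Decide binding with recombinant human RIPK3 kinase domain instead. Run SYPRO Orange melts, diluting your compound threefold from 30 µM, alongside vehicle and 30 µM GSK′872. Confirm with an ADP-detection kinase assay, where 1 µM GSK′872 defines full inhibition. If the reference responds in both and your compound in neither, it probably spares that domain. A flat cellular dose series leaves the question open.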